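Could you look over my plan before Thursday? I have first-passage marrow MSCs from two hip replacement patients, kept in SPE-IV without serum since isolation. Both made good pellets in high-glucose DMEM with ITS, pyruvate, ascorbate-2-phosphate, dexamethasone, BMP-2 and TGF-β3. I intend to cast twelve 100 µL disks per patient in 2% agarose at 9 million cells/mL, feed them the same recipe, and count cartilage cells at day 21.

Make one change before you cast: include 2.5 mL of SPE-IV in every 50 mL of induction medium, keeping the other final concentrations unchanged. Your pellet recipe alone may leave these cells dying in agarose within ten days. Even a chondrocyte gel would give no warning, since chondrocytes tolerate it. The 5% addition supports survival without preventing chondrogenesis.

1. Use it at every feed for all 21 days, daily for the first three and at intervals of two to four days afterward. Don't rely on ITS+ instead, as nobody knows which component protects.
2. Leave three disks per patient unsupplemented. Near day 10, live/dead stain them, undigested, beside three supplemented disks. The dose rests on a single laboratory's experience, so this check matters.
3. On day 21, digest each remaining disk in 500 µL of 100 U/mL agarase for an hour at 37°C.
4. Apply fixable viability dye, then fix, permeabilize and stain procollagen IIB for flow cytometry. Count only live cells, and expect to lose about half, possibly through the release itself.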